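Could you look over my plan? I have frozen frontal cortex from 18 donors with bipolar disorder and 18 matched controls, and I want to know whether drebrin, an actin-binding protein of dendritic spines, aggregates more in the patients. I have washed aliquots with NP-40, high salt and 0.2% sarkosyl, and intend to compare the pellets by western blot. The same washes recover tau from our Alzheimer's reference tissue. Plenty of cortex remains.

First establish, on spare cortex, washes that leave actin undetectable while retaining aggregated tau. Recovering tau alone is insufficient. Your pellets probably contain actin carrying functional drebrin, and losing that pool could halve the signal even as aggregates increase.

Work at 0–4 °C in 50 mM HEPES, pH 7.5, keeping each pellet.

1. Extract 10% homogenate twice with 0.5% Triton X-100 (20,000 × g, 20 minutes).
2. Wash twice in 1.6 M sucrose with 0.5% Triton, spinning from here onward at 130,000 × g for 45 minutes.
3. Incubate for 16 hours in 1 M NaCl, 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride. Spin, then wash without DNase.
4. Wash twice in 0.5% sarkosyl.
5. Dissolve in 8 M urea with 1% SDS.

Strengthen the washes if actin persists, and ease them if tau vanishes. Blot every donor's homogenate and both pellets, judging aggregation from the stringent one. Score faint bands blind as present or absent. Weaker mild signals in positive donors, with unchanged totals, would suggest a shift into aggregates without proving it.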